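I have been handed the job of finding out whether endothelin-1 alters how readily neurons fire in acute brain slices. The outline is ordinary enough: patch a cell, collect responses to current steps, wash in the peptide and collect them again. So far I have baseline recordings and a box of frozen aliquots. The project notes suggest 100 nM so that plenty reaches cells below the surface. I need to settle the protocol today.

My slices will still have contractile vessels, and this peptide constricts them. In amygdala tissue, even 1 nM destabilizes recordings and erases spikes, so silence at 100 nM would not demonstrate neuronal signaling. I'll try 50, 100 and 200 pM on separate slices while imaging a nearby large vessel. I'll keep the highest dose that leaves its width unchanged and series resistance within 15% for half an hour. That will probably be 200 pM, though the evidence is slim and my region may differ. A modest effect won't justify going higher.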